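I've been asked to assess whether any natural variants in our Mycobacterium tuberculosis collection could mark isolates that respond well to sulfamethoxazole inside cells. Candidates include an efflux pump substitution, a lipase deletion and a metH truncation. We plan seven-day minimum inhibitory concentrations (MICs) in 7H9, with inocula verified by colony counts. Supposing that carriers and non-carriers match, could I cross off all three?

Uneven inocula would be the usual objection, but the counts take care of that. What bothers me is declaring a gene irrelevant after observing it in just one comfortable setting. If its contribution depends on an outside signal, leaving that signal out gives a convincing null. I remember that activating variants of ERBB4, a growth receptor, can look ordinary after overnight starvation yet overactive after a week of growth factor deprivation, possibly because cells relying on them are then favoured.

What would these bacteria meet in a cell that my broth lacks? Apparently vitamin B12, and that bears directly on metH. Without added B12, carriers and non-carriers can both use the other methionine synthase, MetE, so they may well match, especially if they make no B12 themselves. With B12, MetE is repressed, and carriers have neither enzyme. Their folate is trapped and sulfonamides hit much harder. I would be crossing off a real marker.

I'll measure each MIC three ways: unsupplemented, with 1 µM B12, and with B12 plus 1 mM methionine. A MetH-intact reference goes in every run, and each condition gets drug-free wells, since B12 itself may stall the carriers. If only their MICs drop sharply, I'll follow up both genotypes with colony counts from treated and untreated macrophages at 0 and 72 hours.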